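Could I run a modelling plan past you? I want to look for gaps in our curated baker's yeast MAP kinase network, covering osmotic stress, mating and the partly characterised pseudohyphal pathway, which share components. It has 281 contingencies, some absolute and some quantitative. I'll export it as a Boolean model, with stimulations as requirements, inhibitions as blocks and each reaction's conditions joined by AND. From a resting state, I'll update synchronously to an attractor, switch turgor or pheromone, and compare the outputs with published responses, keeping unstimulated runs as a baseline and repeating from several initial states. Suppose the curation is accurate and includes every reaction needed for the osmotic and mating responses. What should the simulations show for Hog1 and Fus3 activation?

Let's ask where Boolean logic works well. It grew up around switch-like gene regulation, where an input is effectively necessary or prohibitive and one node represents one thing. Does our kinase network have those properties?

Take the contingencies first. Absolute ones translate faithfully, but quantitative ones only say that a reaction goes faster or slower. Our export makes every enhancer essential and every damping influence a complete block. Joining them by AND can then demand inputs from different pathways at once, or even mutually exclusive states. Feedback that merely trims a response now shuts it off, which readily produces cycles under synchronous updating. It takes only one such rule on an essential step to change an output, and MAP kinase pathways are rich in graded feedback, so this is likely to matter.

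Now take the shared components. Cells keep separate pools of proteins such as Ste11 and Ste7 through scaffolds and localisation. A Boolean state says only that some active protein exists. Unless our rules preserve the complex it belongs to, activation can leak between pathways, while inhibition of one pool blocks them all. Poorly characterised pseudohyphal rules can therefore disturb the other two responses. Baselines and different initial states will reveal these symptoms, but cannot repair the rules.

Biologically, we expect turgor loss to activate Hog1 and pheromone to activate Fus3, each selectively. We should not expect this export to reproduce both cleanly, even with perfect curation. Blocked, oscillating or wrongly triggered outputs are likelier, with Fus3 more exposed because Hog1 has the comparatively separate Sln1 branch. The exact attractors require running the rules. Before calling any mismatch a gap, we should rerun with only absolute contingencies, join alternative routes by OR, separate scaffold-bound pools, and restore quantitative effects individually. Only failures that survive those changes suggest missing biology.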